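Nine bases can be all the neighbouring DNA that an SVA, a mobile genetic element, carries to its new home. A search demanding thirty bases never finds such events, although comparison with the parent element's surroundings can verify them. Any entry requirement drawn from prominent examples can erase one end of a range.

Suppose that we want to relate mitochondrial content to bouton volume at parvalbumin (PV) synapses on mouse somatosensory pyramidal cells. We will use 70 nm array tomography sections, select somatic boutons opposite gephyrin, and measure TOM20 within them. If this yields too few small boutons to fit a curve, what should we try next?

Gephyrin here does the work of the length limit, although it selects for size indirectly. Imaging more cells would repeat the selection, and the curve would still describe a subset. About 20–35% of somatic inhibitory synapses can lack detectable gephyrin, and their boutons tend to be smaller. Not every lab finds this, so test it as follows.

1. List PV boutons touching each soma without viewing gephyrin, and vary the size cutoff.
2. Require GAD, VGAT and synapsin together on two consecutive sections, with adjacent GABA-A receptor α1 on at least one.
3. Score gephyrin last, and see whether the negative synapses supply the missing sizes.
4. Fit the curve to all receptor-confirmed synapses.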